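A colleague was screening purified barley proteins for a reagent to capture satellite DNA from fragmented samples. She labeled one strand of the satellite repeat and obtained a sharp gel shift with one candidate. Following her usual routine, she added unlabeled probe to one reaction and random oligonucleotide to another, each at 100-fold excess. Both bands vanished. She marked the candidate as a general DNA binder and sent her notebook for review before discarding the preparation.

The candidate should be kept, because it may never have met its best target. Only one satellite strand was in the tubes, and a protein can bind that strand modestly while gripping its complement tightly.

The competitor dose also hides differences. When probe saturates a limiting amount of protein, roughly 1/(1 + x/r) of the band survives, with x the fold excess and r the ratio of competitor to probe dissociation constants (Kd). At x = 100, even a tenfold preference predicts only 9% survival.

She should order biotinylated versions of both strands, the duplex, and scrambles of matching length and composition, including constructs with different repeat counts at constant length. After loading them sparsely and equally on surface plasmon resonance chips, she should inject a blank and twofold protein steps from 50 to 800 nM, adjusting to bracket each Kd. Fitting equilibrium response against protein concentration P with R = Rmax × P/(Kd + P) gives apparent affinities to compare. Any tag needs its own control. Similar values throughout would support her verdict for those sequences.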